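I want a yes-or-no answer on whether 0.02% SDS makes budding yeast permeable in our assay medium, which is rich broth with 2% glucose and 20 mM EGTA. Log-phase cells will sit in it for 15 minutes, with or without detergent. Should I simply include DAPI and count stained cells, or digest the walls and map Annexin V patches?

Best answer: Either choice lets one signal stand for damage, which misleads if the two don't coincide. Immunologists meet this when their dendritic cell markers also collect precursors from marrow cultures. In yeast, Annexin V also labels normal bud scars, so it needs Calcofluor white to distinguish scar rings from the chitin spots at wounds. DAPI ignores that surface lipid, but normally misses most wounds, apparently because they reseal first.

That repair depends on calcium, though, and your medium already contains enough EGTA to chelate it. These are the conditions in which uptake works, and your detergent-free tube covers the effect of EGTA alone. Use DAPI on undigested cells, compare the two tubes, and report the result as permeability in your assay medium.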